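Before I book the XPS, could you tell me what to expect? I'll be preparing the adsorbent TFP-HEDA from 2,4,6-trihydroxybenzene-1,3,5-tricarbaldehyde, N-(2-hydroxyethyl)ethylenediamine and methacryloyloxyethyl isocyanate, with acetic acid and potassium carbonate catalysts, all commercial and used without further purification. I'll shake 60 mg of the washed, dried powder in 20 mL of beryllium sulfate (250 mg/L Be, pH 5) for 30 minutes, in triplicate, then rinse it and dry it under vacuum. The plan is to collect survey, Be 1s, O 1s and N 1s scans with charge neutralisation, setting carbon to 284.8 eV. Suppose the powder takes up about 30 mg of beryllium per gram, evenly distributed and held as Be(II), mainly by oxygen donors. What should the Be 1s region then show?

I'll start with the amount: 30 mg/g is 3.3 mmol/g, or roughly 4–5% of the atoms XPS sees. Be 1s has a small cross-section, but that should be detectable.

Could the unpurified reagents supply beryllium? The aldehyde, amine, isocyanate, acetic acid and carbonate might plausibly carry parts per million at most. I'd need thousands to rival a loading of 30,000 ppm, so I can dismiss that.

What else do the materials leave behind? Potassium appears near 293 eV and sulfate near 169 eV, both well clear. Silicone from tape gives Si 2p near 102 eV, while exposed aluminium foil gives Al 2s around 118–120 eV, so I'd cover the mount fully. Rinsing removes free salt, and vacuum removes water without volatilising or reducing bound Be(II). Charging could shift or broaden the peak, but neutralisation and carbon referencing should leave only a few tenths of an eV of uncertainty.

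I'd expect one weak, fairly broad Be 1s peak near 114 eV, roughly 113.5–115 eV, with no spin-orbit splitting and no metallic component near 111.8 eV. I'd scan about 105–125 eV with plenty of sweeps, since the survey may barely show it. It would support oxygen-bound Be(II), without distinguishing ligand coordination from hydroxide.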